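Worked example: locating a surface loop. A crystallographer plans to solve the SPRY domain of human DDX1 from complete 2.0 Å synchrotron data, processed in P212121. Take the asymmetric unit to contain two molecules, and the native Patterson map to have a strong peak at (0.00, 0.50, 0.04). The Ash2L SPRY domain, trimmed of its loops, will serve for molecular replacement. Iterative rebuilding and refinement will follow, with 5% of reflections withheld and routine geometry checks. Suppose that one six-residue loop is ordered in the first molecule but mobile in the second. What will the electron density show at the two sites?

Let's read the Patterson peak first. It says that our two molecules have nearly the same orientation and are separated by half of b plus a small shift along c. This translation modulates the intensities and weakens odd 0k0 reflections whether or not b is a screw axis. Those absences therefore cannot distinguish P212121 from P21221, and a wrong choice could give us a plausible solution on a false origin, blurring the two copies.

How likely are we to be left with that error? A shift of 0.04 along an axis of roughly 50 to 120 Å is about 2 to 5 Å, which is substantial at 2.0 Å resolution. The wrong arrangement would fit much of the data badly, leaving poor maps and a stalled free R factor. We should let molecular replacement account for the translation and compare the alternative space groups, but the ambiguity is readily resolved, and nothing here indicates that the assignment is wrong.

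We might also worry about one copy's loop being imposed on the other. Our search model has no loops to introduce that bias, and the data can distinguish the two sites. We need only avoid map averaging or tight restraints between the copies in this region.

We should therefore see continuous, buildable density for the six residues in the first molecule, initially as positive difference density. In the second, density will fade beyond the anchoring residues and be fragmentary or absent. We build the first loop and leave the unsupported residues of the second unmodelled.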